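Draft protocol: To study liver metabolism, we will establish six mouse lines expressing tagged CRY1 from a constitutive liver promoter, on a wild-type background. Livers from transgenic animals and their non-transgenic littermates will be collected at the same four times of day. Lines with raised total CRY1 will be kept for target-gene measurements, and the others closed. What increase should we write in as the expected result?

Comments: Daily oscillation could confound the comparison, but matched collection times deal with it. More serious is treating a missing signal as a missing event, which erases whichever real cases don't send that signal. Fishing boats can stop transmitting near harbour, so analysts who insist on an in-port position overlook real landings.

Here the signal is raised protein, and the event is repression. In cultured cells, on thin evidence, stable CRY1 expression can repress targets while total protein sinks below parental, even with tenfold more mRNA. Loss of native CRY1 and its protective PER partners is the probable reason. Liver has the same loop and might behave similarly, so you risk closing useful lines.

Enter no expected increase, and never require one, even for triage.

1. Keep every line with full-length tagged protein, including faint expressors.
2. Measure Dbp mRNA in all of them against littermates at each time.
3. Record total CRY1, to learn whether repression occurs without a rise.
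4. Select lines by reproducible Dbp repression.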